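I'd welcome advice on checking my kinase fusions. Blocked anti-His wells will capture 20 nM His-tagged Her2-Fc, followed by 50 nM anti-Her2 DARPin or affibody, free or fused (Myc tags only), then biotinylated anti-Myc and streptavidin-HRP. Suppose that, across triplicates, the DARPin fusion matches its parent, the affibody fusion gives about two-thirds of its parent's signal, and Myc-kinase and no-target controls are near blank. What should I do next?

Capture ELISAs like yours rely on the binder recognising only the target and carrying an accessible detection tag. Your binders lack His tags, so they cannot be captured directly, and the blank no-target wells rule out appreciable sticking to the plate or capture antibody. Fc binding is worth considering because affibodies descend from protein A. However, the Fc-binding face was remodelled to create the Her2 site, and the DARPin has no such ancestry. Fc binding would have to supply much of the signal to mislead you, which is unlikely, and the blank Myc-kinase control argues against the kinase contributing.

The other consideration is that 50 nM is probably near saturation for the usual Her2 binders, whose affinities are nanomolar or better. Equal signals could therefore conceal some affinity loss, while two-thirds could simply reflect a less accessible Myc tag. Neither undermines the evidence for binding.

I would conclude that both fusions bind Her2 and take both forward. Titrate each beside its parent, from roughly 10 pM to 500 nM. A lower plateau with the same midpoint suggests a detection or packing difference, whereas a rightward shift suggests weaker binding or less active protein. Then confirm that the fusions retain kinase activity and bind Her2-positive, but not Her2-negative, cells.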